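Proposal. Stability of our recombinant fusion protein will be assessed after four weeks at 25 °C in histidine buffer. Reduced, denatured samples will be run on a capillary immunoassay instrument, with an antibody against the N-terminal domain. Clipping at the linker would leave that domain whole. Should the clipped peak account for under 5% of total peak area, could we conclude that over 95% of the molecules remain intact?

Review. This inference turns a small signal from one species into a small amount by comparing it with another species. If the minor component responds weakly, it can be abundant and still pass such a limit.

Here, poor detection of the free domain would make an unstable formulation look acceptable. On Western blots of junctophilin-2, antibodies can favour either long or short forms, all bearing the epitope. The mechanism is unknown, so whether this extends to your protein in a capillary remains open.

For now, you could conclude only that the fragment gives under 5% of the signal. Keeping the antibody's binding site does not ensure keeping its response. Prepare a deliberately clipped sample, and measure dilutions both on the instrument and on a Coomassie gel. Divide the stained intensities by calculated masses to get approximate molar proportions. If these match the peak shares, including in a mixture near 5%, your conclusion is supported. If not, derive a response factor for each form and test it on a separate digest, or replace an antibody that barely sees the fragment.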